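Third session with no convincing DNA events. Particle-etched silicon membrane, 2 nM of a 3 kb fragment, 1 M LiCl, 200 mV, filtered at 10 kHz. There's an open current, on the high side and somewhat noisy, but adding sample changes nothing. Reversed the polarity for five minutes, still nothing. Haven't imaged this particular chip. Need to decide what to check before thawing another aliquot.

My best bet is that the current is going through a crack, a leaking seal or many pores in parallel. Particle etching readily gives multiple pores, whose combined noise can bury single events. If this is very thin silicon etched on oxide, a slit is also possible, since excess peroxide can drive gold sideways. I'll leave the next aliquot frozen and check in this order.

1. Compare conductance with the expected pore size. With 1 M LiCl at about 7 S/m and assuming a 20 nm membrane, one 5 nm pore should pass roughly 1 nA at 200 mV, and a 10 nm pore about 4 nA. Tens of nA or more would mean many pores, a large hole, a slit or a leak.

2. Mount an unetched chip. It should give gigaohms. If it doesn't, I'll replace the gaskets and dry any salt bridges. If it does, the excess current belongs to my chip.

3. Check wetting and noise. I'll run an I-V curve over ±200 mV and measure RMS noise at 10 kHz. DNA blockades should be a few hundred pA, so I want noise below about 30 pA. An unstable baseline calls for wetting with ethanol, flushing with degassed, filtered buffer and rechloriding the electrodes. Mains hum calls for better grounding and shielding.

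4. Image the chip. I'll look optically for a torn window, then rinse off the salt and check pore count and shape by SEM or TEM, leaving that until last because the beam can alter them. Cracks or many pores mean a new chip, with more dilute colloid or a smaller window. For long, narrow slits, I'll try about 20 mM peroxide with concentrated HF in the next etch.

If the chip passes, I'll run leftover DNA on a gel and check its concentration, then try 10 nM at 200 to 400 mV with the opposite chamber positive. I'll open the filter to 50 or 100 kHz if noise permits, since 3 kb can cross a wide pore in around 100 microseconds or less. Still, 2 nM should have shown something within minutes on a good pore. If it stays silent, testing the same sample on a known good nitride pore will separate chip from sample.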